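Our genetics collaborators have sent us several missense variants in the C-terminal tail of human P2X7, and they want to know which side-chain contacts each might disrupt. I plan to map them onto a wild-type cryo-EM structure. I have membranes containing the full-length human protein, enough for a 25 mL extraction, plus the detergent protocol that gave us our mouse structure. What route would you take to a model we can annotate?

Most people would begin by reusing the mouse extraction, typically 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). The human receptor needs about twice that much sterol. When it is undersupplied, you can get a convincing ectodomain and pore with little density for the tail where your variants lie.

Extract in 40 mM DDM and 17 mM CHS instead. For your 25 mL, weigh 511 mg DDM and 258 mg CHS Tris salt, and sonicate the stock until it dissolves. A bottled 5:1 or 10:1 mixture contains far too little CHS. Your column buffers need no extra sterol, so use 1 mM DDM with 0.2 mM CHS for affinity and 0.5 mM DDM for size exclusion.

Collect a short dataset and classify it in 3D to see how many particles show the cap, anchor and ballast. If many lack them and the protein is intact on a gel, return to the CHS level, since 17 mM is a working value with only qualitative support. Annotate contacts only where the complete class resolves the side chains.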